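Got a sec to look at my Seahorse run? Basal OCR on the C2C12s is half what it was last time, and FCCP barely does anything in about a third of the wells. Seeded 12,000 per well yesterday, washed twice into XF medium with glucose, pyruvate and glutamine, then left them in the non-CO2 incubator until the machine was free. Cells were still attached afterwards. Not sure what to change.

My best bet is the wait, if it ran much beyond an hour, since cells can stay attached while losing respiratory capacity.

1. Keep the cells in growth medium under CO2 until your slot is certain, then wash and allow 45 to 60 minutes without CO2. Check the medium is pH 7.4 at 37°C.
2. Count stained nuclei, because partial loss is easy to miss. Normal OCR per cell points to seeding or washing, so leave some medium behind at each wash.
3. Check the failed wells' ports for leftover FCCP, especially if their basal OCR matched the others. If they emptied, titrate fresh FCCP from 0.5 to 4 µM.

Look at the raw traces first: OCR drifting down before any injection suggests stressed cells, while low but steady suggests fewer cells.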